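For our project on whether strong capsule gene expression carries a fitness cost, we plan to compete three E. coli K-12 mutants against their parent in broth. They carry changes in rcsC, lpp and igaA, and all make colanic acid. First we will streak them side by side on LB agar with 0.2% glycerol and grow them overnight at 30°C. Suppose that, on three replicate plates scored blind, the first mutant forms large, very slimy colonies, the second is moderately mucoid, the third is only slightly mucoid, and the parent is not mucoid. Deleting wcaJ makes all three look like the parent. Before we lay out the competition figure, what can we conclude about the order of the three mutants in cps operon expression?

The plates give me a clear order of sliminess, and blind scoring on three replicates makes chance or wishful reading unlikely. Some other polymer could be responsible, but deleting wcaJ removes the phenotype, so I accept that it depends on colanic acid. Large intrinsic growth differences also seem unlikely, since the deleted strains all resemble the parent.

What I need to know is how tightly slime follows transcription. A typical bacterial message lasts a few minutes, whereas the polymer accumulates over perhaps sixteen hours. With a doubling time near forty minutes, a colony only reaches millions of cells late in the night, so most of its slime probably comes from the last few hours, when cells are crowded and nutrients must diffuse in.

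Could supply then limit output? Glycerol at 0.2% provides two micrograms per microlitre of agar, and a gel that is 99% water needs about ten micrograms of polymer per microlitre. A very slimy colony therefore draws on several times its own volume of medium, competing with its neighbours and its own growth. Precursor supply and export could flatten large transcriptional differences, while a twofold difference in polymer yield or hydration could reverse close ones.

These mutations also act differently. Changes in rcsC and igaA affect the signalling machinery directly, whereas lpp disturbs the envelope that Rcs senses and through which the polymer leaves. I cannot assume that they convert transcript into slime equally, or respond equally when moved from agar into shaken broth.

I would conclude that the mutants rank first, second and third in colanic acid dependent mucoidy on this agar, with their order in cps expression still undetermined. I am confident of that limit, although the orders may well agree. Before drawing an expression axis, I would measure an early cps transcript, such as wza, by quantitative RT-PCR in all four strains under the competition's broth conditions, and order the figure by that.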